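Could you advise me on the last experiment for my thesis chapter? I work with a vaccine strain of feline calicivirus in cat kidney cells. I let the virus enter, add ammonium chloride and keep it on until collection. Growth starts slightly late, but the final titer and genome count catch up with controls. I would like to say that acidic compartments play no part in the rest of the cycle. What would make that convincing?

The first instinct is usually to add replicates or another readout. Both would inherit your dosing schedule, which is the weak point. Virus can reach full yield under a drug present from early on, yet lose much of its titer, RNA and new capsid production when that concentration arrives during the exponential phase. This has little documentation across viruses and no established mechanism, but your claim requires ruling it out.

Start with a finely sampled, synchronized single cycle, and mark where genomes and titer rise steeply.

Then put most of your effort into staggered additions. Treat one set of wells after adsorption, one before the steep phase, one in its middle, one as it ends and one after leveling off. Add intermediate times, as a sensitive period can close within a sixth of the cycle. Change control medium at each time, and collect all sets together.

For each set, calculate log10(treated/control) for titer and genomes. Zero means no effect, and −2 means a hundredfold reduction. Harvest a sister well at each addition to see whether material stops accumulating or actually disappears.

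Your lag could reflect slowed entry of straggling particles. Check by attaching virus in the cold, warming briefly with drug and rinsing.

Next, compare vesicle pH during the steep phase in long-treated and newly treated cells. Acidity returning only in the former would support compensation. Run the staggered additions with bafilomycin too, since it works differently.

Should one time prove sensitive, examine capsids on gradients, capsid protein processing on gels and double-stranded RNA by staining. Measure viral translation and include a replication inhibitor before proposing an assembly defect.

Your claim stands if no addition matters despite confirmed neutralization. Until then, report a delay with normal final yield on your schedule, and leave the requirement open.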